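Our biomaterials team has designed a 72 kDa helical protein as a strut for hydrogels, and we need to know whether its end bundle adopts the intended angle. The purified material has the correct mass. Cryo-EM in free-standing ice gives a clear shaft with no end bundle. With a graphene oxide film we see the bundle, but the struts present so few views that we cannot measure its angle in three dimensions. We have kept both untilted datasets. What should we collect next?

Decide that after reprocessing the free-standing ice data. A reconstruction showing only the shaft can come from a mixture in which some struts are complete. If those face different ways from the ones on graphene oxide (GO), you can fill in your map while avoiding the signal penalty of the obvious alternative, tilting.

Begin by working up the GO images alone. Set similar projections from the two grids side by side to identify the bundle's signature.

Now comes the part that largely determines success. Go back to the unfiltered free-standing stack, with earlier rejects, and strip out the populous shaft-only classes. Give the remaining particles a larger number of 2D classes, and keep tuning and repeating until no additional complete views emerge. Choose classes for visible secondary structure plus the bundle, regardless of population. Make that choice in 2D, as 3D classification can be poorer at telling these forms apart.

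Plot the orientations of both intact sets. Where they prove complementary, merge them, eliminate duplicates and refine together. Before measuring the angle, assess angular coverage and directional resolution, and compare the helix count with your prediction. Fading bundle density calls for stricter selection.

If the new views are underpopulated, record more untilted movies in free-standing ice. Divide your shortfall by the intact yield: needing 60,000 particles at ten per movie would mean 6,000 movies. Holey gold gives consistent areas to image, and you should favor the thinnest occupied ice.

Experience with this approach is limited, so count how many of your own struts are intact. Remember too that the bundle may be damaged at the air–water interface, or may be inherently disordered and steadied by GO.

If the search adds no orientations, test 30–35° of tilt. Results are mixed at this size, so commit only after seeing new views with secondary structure and an improved reconstruction.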